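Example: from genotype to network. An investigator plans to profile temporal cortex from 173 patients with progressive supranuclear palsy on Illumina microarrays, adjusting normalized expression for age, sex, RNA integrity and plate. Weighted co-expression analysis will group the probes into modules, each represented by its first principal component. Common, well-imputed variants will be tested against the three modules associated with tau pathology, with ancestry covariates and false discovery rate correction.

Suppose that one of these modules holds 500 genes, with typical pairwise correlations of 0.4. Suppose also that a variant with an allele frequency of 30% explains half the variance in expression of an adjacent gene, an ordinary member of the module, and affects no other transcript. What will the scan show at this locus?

Follow the transcript first. In the living cortex, its abundance depends on the neighbouring allele and on whatever moves the whole module, such as cell composition or the response to tau. It then sits through the agonal period, the postmortem delay and extraction, partly decaying along the way. Your adjustment for RNA integrity absorbs some of that, and the remainder should be unrelated to this genotype, so it adds noise without creating an association.

The more pointed worry is that this transcript is then folded into the module's score, so a purely local effect might look like control of the whole network. That depends on how much weight it carries. With similar loadings, the first principal component is close to the sum of 500 standardized genes. The variance of that sum is 500 + 500 × 499 × 0.4, or about 100,000, because the shared signal accumulates across genes. The variant contributes 0.5 through its single gene, so it explains roughly five millionths of the score's variance, a correlation of about 0.002.

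With 173 patients, chance alone gives correlations of about 0.08, and surviving correction across the genome would take roughly 0.4. The leak is therefore nearly 200 times too small. Doubling the gene's weight, or representing it with several probes, would not come close. It could matter in a module of a handful of genes, or one dominated by neighbours sharing the same regulatory variant, but you have neither.

The scan should show no association at this locus, with a P value behaving like any null draw, and recomputing the score without the gene would change essentially nothing. Testing the adjacent gene by itself would reveal a very strong cis association, with a correlation near 0.7 and a t statistic around 13, but that will not carry through to the module.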